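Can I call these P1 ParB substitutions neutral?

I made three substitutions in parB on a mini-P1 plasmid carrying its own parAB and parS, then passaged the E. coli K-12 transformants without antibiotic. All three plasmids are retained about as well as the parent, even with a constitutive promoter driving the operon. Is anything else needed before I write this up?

Best answer: Yes. Expressing partition genes beside their centromere can hide substantial defects, even with a constitutive promoter. Also supply each parAB operon from a compatible low-copy vector to a parS-only plasmid lacking killing systems. Tune expression until wild type fully stabilizes it, and include empty vector. Selecting only for the supply vector, calculate loss as L = 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations. In mini-F, barely visible effects can become several hundredfold. That evidence is narrow, so compare and report both layouts for P1.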